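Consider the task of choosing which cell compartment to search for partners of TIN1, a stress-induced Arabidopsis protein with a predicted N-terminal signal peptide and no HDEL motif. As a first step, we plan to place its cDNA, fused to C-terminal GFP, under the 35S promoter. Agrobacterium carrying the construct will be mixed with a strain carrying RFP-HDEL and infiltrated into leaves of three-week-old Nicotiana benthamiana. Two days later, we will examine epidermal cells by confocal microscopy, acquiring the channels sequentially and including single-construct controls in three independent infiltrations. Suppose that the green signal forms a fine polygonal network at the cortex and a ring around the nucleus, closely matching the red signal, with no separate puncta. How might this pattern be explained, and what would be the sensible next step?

A cortical polygonal network and a nuclear ring matching RFP-HDEL are the characteristic appearance of the endoplasmic reticulum, whose membrane is continuous with the nuclear envelope. The signal peptide explains entry, and your C-terminal tag leaves it free to work. Lacking HDEL is no contradiction, because proteins can stay in the ER by binding resident partners or by being exported inefficiently.

I did consider whether the overexpressed fusion could be misfolded and held by quality control. Fluorescence shows only that GFP has folded, so this is not excluded. To mislead you, though, it would have to retain most of a protein that normally goes elsewhere. An even network without aggregates gives no positive sign of that, and ER residence is a natural fit for a stress-induced protein with a signal peptide. I would treat it as something to confirm along the way.

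The other possibility is that you are seeing protein in transit, since GFP fluoresces poorly in the acidic apoplast and vacuole. An efficiently secreted fusion usually leaves a fairly weak ER signal, so a clear network favors residence, though it cannot exclude an unseen downstream pool. An anti-GFP blot of leaf extract and apoplastic wash would cheaply check for secretion and for cleavage of the tag.

The likeliest explanation is that TIN1 is an ER protein, probably lumenal and retained through an HDEL-independent interaction, so the ER is the sensible place to search. I would proceed to co-immunoprecipitation and mass spectrometry from ER-enriched material, ideally using stressed Arabidopsis expressing tagged TIN1 from its own promoter, which also checks the location at normal abundance. Use ER-targeted GFP-HDEL as the comparison so that routine chaperone binding is not mistaken for a specific partnership. A conventional nuclear yeast two-hybrid screen would be a poor choice for a lumenal protein.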